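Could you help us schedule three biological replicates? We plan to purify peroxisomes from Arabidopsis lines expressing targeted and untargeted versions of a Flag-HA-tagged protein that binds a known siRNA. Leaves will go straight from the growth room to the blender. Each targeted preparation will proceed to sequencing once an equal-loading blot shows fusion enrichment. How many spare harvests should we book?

Freezing damage is the usual concern, but your leaves will be fresh.

The schedule hinges on using retained material as proof of delivery, although retention varies independently of entry. In uptake assays, a transporter blocker can raise cellular uridine, possibly just by preventing its exit. Your fusion may suffer the opposite, through degradation or export, and you could spend every spare harvest repeating successful preparations.

Though few have been examined, HA-tagged fusions can deliver RNA efficiently while appearing strong in extract and barely detectable in peroxisomes, even with protein-specific antibodies.

Book three paired harvests of about 20 grams per line, reserving spares for failed purifications. Load more peroxisomal protein for the fusion than for the marker. Release each pair when marker recovery is comparable, both extracts contain the siRNA, and only the targeted line's peroxisomes do.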